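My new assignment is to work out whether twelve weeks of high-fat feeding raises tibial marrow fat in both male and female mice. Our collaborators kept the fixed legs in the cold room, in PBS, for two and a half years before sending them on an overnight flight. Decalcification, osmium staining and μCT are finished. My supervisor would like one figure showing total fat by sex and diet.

A total alone could mislead me. Bones with this past may have burst proximally and lost marrow, although nobody has pinned that on either the wait or the journey. If the fat-fed males happened to suffer most, I could flatten their response and announce a false sex difference. Checking the ankle end would reassure me wrongly, since it keeps its fat. Percentages would mislead too, since empty cavity still adds to marrow volume.

I therefore need an integrity column in my spreadsheet. I will fill it from coded cross-sections before drawing contours, looking for a torn cortex with marrow gone or spilling out, and taking care over ordinary vessel canals and naturally lean shafts.

Within each sex and diet, I will count ruptures and plot both classes by region. Leakage should depress proximal and total values while sparing distal ones.

The requested figure will use intact tibiae, as will a proximal panel, with ruptured specimens displayed separately. A distal panel can include their undamaged ends if the plots justify it. Any group lacking intact bones gets its proximal and total values labelled as lower bounds.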